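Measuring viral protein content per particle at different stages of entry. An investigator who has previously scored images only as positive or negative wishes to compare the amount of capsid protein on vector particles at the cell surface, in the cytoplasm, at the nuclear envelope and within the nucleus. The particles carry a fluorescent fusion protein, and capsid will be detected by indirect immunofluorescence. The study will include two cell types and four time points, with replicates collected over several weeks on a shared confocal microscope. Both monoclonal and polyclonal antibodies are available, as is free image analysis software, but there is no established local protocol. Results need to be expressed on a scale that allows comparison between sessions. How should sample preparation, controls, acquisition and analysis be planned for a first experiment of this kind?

Use the fusion protein to locate particles, measure capsid intensity at each, and express it relative to the median of glass-bound particles stained and imaged alongside. Aliquot one vector stock for the whole study.

Use a dose that gives well-separated spots. Fix in 4% PFA for 15 minutes, permeabilize, and stain with one lot of titrated polyclonal, which is less sensitive to conformation than a monoclonal. Add lamin and surface markers. Include no-vector, no-primary and single-color controls, plus a fusion-blocked sample, since endosomal particles can pass as cytoplasmic.

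Pilot epitope accessibility in both cell types first, because CPSF6 hides nuclear HIV capsid even from polyclonals, mimicking capsid loss. Compare Triton with 10 minutes of cold methanol after fixation, checking that the tag survives. For HIV-based vectors, test each with DMSO or 15 µM PF74 for the final 30 to 120 minutes before fixation to displace CPSF6. Either methanol or PF74 suffices in HeLa-derived cells, but SupT1 and activated primary CD4+ T cells need both. PF74 can open and relocate nuclear capsids and may make spots disappear, so use the shortest effective pulse, compare nuclear spot counts with DMSO, and measure location, integrity or DNA exposure without it.

Acquire with a 1.4 NA objective, roughly 80 nm pixels and 0.25 µm steps, with fixed settings and no saturation. Image reference beads each session, and keep all conditions from one replicate together.

In Fiji, detect spots in 3D with TrackMate on the fusion channel only, subtract local background and assign compartments. Report intensity per spot, since nuclear spots can hold several capsids. Aim for at least 100 particles per compartment and condition in each of three independent experiments. Plot the distributions, but run statistics on replicate medians.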